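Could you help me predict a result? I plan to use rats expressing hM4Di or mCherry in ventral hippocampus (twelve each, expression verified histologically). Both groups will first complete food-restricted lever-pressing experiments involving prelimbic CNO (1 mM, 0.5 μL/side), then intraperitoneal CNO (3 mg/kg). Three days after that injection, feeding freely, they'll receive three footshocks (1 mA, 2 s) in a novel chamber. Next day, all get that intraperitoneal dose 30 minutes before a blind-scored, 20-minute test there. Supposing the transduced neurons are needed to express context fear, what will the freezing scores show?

Let's follow the memory through the schedule. Three 1 mA shocks in a novel chamber should produce solid context fear, and both groups learn without drug. The next day, we give CNO 30 minutes before testing, so hM4Di should be suppressing the transduced neurons throughout the 20 minutes.

Could the earlier dosing interfere? To impair learning, CNO or the clozapine formed from it would have to remain active for three days, whereas their effects fade over hours. To spoil the test, a few isolated doses would have to leave the receptor largely desensitised four days later. That is unlikely with a receptor continuously expressed from a viral vector.

Next, we should ask whether clozapine could make rats sit still and look frozen. To hide the effect, sedation would have to immobilise animals that would otherwise be exploring. At 3 mg/kg CNO, we expect little motor effect, and the mCherry rats get the same dose. They also share any general change in drug state between training and testing.

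Finally, could we hit a ceiling or floor? This conditioning is fairly strong, but if these neurons are needed for expression, suppressing them should still pull freezing down. Twenty minutes without shock allows some extinction, so the groups may converge late. Controls would have to stop freezing almost immediately to erase the difference, which is unlikely after these shocks.

So we predict that the hM4Di rats will freeze less than the mCherry rats. Controls should freeze substantially and then taper off, with the clearest gap in roughly the first five to ten minutes. We expect a partial reduction, since transduction and inhibition are both incomplete, and plotting the scores in time bins alongside the session mean should show it well.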